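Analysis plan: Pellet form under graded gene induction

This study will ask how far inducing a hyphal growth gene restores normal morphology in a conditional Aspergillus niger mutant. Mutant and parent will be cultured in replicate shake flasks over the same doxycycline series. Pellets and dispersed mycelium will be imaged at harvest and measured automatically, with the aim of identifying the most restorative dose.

Doses would ordinarily be ranked on morphology number, but that score can miss recovery. In one such mutant, and possibly others, it remains constant as pellets grow larger and rounder, because solidity decreases along with aspect ratio.

Our primary analysis will therefore compare mutant with dose-matched parent separately for diameter, area, aspect ratio, solidity and pelleted share of fungal area. Morphology number will be reported alongside.

A joint decrease in solidity and aspect ratio will trigger image review, since it might reflect either returning surface hyphae or lobed or fused cores. A blinded assessor will examine about 20 correctly outlined pellets per strain per dose. Solidity will be recalculated after digital fringe removal at a single setting that spares cores. As a working rule, a more parental fringe together with loss of the decrease will be classed as outgrowth and excluded from ranking. A poorer fringe or a retained decrease will be classed as a defect and weighed against that dose.

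We will initially select the dose nearest the parent in diameter, aspect ratio and pelleted share, and report indistinguishable doses as tied.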